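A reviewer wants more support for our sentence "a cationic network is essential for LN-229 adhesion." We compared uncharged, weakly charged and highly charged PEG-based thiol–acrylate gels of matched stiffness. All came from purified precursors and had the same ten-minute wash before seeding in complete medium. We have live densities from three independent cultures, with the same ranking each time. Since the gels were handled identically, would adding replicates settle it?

More replicates would repeat the same ambiguity. Identical washing can affect formulations unequally: leachable material probably keeps cells off uncharged and weakly charged gels, while high charge overcomes it. Cleaning the cured gels can remove nearly the whole difference.

Give the reviewer a comparison with dialysis. For each formulation, keep finished gels in a large volume of water for several days, exchanging it every day, then disinfect in 70% ethanol for one hour. Don't assume overnight will do. Run your original preparation and an ethanol-only arm in parallel. After three sterile PBS washes and an hour in medium at 37°C, seed all arms and plastic controls together. Verify that stiffness still matches, because esters can hydrolyze.

Report day 3 and day 7 charged-to-uncharged density ratios, plus the charge-by-purification term from a two-way ANOVA on independent cultures. Delete "essential" if uncharged gels recover and pull the ratio toward one. The residue explanation is unproven and your cells may differ, but until you check, claim only that charge helped on briefly washed gels.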